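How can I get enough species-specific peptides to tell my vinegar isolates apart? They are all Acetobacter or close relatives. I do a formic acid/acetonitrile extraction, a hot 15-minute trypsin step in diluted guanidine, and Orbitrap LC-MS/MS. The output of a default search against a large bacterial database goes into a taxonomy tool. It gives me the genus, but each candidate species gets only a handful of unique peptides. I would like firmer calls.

Most people would first loosen the false discovery rate (FDR), but that adds wrong matches, which can masquerade as species-specific peptides. Your likelier loss is upstream. That quick digest can leave most peptides heavily miscleaved, and a default of two missed cleavages keeps them out of both the scoring and your results table.

Export all fragmented precursors, identified or otherwise, and make a histogram of z × (m/z − 1.0073). If something like half lie beyond 3,000 Da, rerun with five missed cleavages, a maximum mass around 6,000 Da, and enough length and charge range for those ions. Don't split the difference at three, which can cost about a third of what five finds.

On a few typical files, compare every setting from two to five at 1% FDR, changing nothing else. Keep going if the totals do, and use the first setting near the plateau for every isolate. Make sure the gained peptides carry additional uncut sites and comfortably outscore decoys, then redo the taxonomy.

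I would expect a two- to threefold longer peptide list. Whether species-specific peptides rise equally is not established, so count them before and after.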